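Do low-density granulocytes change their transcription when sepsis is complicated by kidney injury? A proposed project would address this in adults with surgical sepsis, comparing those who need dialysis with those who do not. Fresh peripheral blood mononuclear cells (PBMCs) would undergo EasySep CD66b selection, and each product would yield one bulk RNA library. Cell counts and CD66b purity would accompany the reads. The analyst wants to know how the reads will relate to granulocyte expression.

Measure the CD14⁺ fraction of the product and convert it to a share of RNA before interpreting any reads. In adult surgical sepsis, this selection takes both CD66b-high granulocytic cells and CD66b-low CD14⁺ monocytic cells from fresh PBMCs, and CD66b purity adds them together.

To derive the conversion, let a product contain N cells, of which a fraction f is monocytic. Let each granulocyte yield q units of RNA and each monocytic cell yield rq. Lysis pools Nfrq monocytic units with N(1 − f)q granulocytic units. Dividing the first by the total cancels N and q:

Monocytic RNA share = fr/(fr + 1 − f).

Taking r = 5 purely as an example, f = 0.02 gives about a tenth, whereas f = 0.2 gives over half. The patient groups could thus differ in expression without any change inside a granulocyte.

There is no established value of f to borrow, so obtain it from a few products in each group.

1. Apply Fc block, then stain for viability, CD66b, CD14 and CD15.
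2. Fix the CD66b boundary using a control with all stains except CD66b.
3. Gate live single cells, leaving room for monocytes on scatter. This is the denominator.
4. On a CD66b versus CD14 plot, count CD14⁺ CD66b-low cells on both sides of the boundary. This is the numerator. CD15 is only corroboration, as it can resolve these subsets poorly in sepsis.
5. Evaluate the formula over plausible values of r.

If the RNA share is negligible, sequence as intended and keep monitoring CD14. Otherwise, label the libraries "CD66b⁺ cells from PBMCs," state both cell fractions, and interpret them as mixtures. For granulocyte transcription specifically, first try a CD66b-high CD14⁻ sort or prior CD14 depletion. Either can lose or stimulate granulocytes, so remeasure composition, recovery and activation, and sequence the preparations that pass.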